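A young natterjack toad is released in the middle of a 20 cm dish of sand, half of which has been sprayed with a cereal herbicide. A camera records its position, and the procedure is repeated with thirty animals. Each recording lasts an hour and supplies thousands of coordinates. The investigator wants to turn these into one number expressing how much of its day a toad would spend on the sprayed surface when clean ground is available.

Begin with how a position arises. Let p(t) be the probability that a toad is on treated sand at time t. Expected occupancy in a recording of length T is the average of p(t) from zero to T.

Soon after release, the toad may freeze or explore, so p(t) can be near 0.5. Later it chooses resting places. As a simplification, let p(t) equal 0.5 until time s and q afterwards. For T greater than s,

expected occupancy = [0.5 × s + q × (T − s)] / T.

For T no greater than s, expected occupancy is 0.5 whatever q may be. More frames or animals then only tighten the confidence interval around 0.5, placing no bound on q. Increasing T is what brings q into the measurement. Conversely, resting toads stay put for long stretches, so neighbouring frames mostly repeat each other and little is lost by skipping them.

The procedure follows from this.

1. Record for about 24 hours, with infrared during darkness. Score every 15 to 60 minutes, favouring denser scoring if borderline effects matter.

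2. Remove a 2.5 cm boundary strip, where contact is ambiguous, and compute 100 × treated time / (treated time + clean time) for each toad.

3. Since animals are the independent units, compare their thirty values with 50% by a Wilcoxon signed-rank test. Control the false discovery rate if several products are tested.

4. Since s is unknown, verify visits to both sides, plot hourly and cumulative occupancy, and record longer if drift persists.

5. Where continuous tracks exist, divide distance by time for each side. Faster movement on treated sand fits reluctance to rest, but shares its denominator with the occupancy data and is not independent proof.

Support for a full day comes from one species on fresh residues, without separating elapsed time from time of day. A null result from the existing recordings would mean only that no avoidance was detected in that hour.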